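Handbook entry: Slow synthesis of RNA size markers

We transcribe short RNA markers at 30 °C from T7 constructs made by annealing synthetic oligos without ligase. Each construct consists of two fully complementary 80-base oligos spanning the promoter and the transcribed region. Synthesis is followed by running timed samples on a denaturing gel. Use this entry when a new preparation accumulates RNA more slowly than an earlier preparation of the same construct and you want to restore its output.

Troubleshoot the DNA and reagents in the ordinary way. Strand layout becomes a suspect when unligated oligos meet inside the promoter: a non-template nick at −12 slows output roughly twofold, although a template nick there costs little. Here each strand is a single oligo running the whole length, so there is no nick to move.

1. Run the old and new preparations side by side with one master mix. If both are slow, look first at the shared reagents.
2. Remeasure the oligo concentrations, because a shortage of either strand limits the amount of double-stranded promoter.
3. Check the duplex on a native gel. If much remains single-stranded, mix equal amounts in annealing buffer, heat to 95 °C and cool slowly to favor correct pairing.
4. Try fresh polymerase, nucleotides and DTT one at a time, since each deteriorates in storage.
5. Replace the water and buffer if the RNA smears, because RNase can mimic slow synthesis.
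6. Confirm recovery with early samples, since final yields can hide a low rate.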